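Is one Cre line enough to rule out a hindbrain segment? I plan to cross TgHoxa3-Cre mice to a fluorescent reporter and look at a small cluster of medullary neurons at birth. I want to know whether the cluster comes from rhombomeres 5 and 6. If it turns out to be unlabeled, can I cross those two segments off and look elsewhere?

Best answer: No. TgHoxa3-Cre is described as an r5/r6 driver, but at E11.5 it recombines only part of r6, whereas MafB-Cre recombines all of it. An entire population can escape the first line and be labeled by the second. If the escaping cells are born in caudal r6, as seems likely, your blank cluster could belong to a segment you had just dismissed. Cross MafB-Cre to the same reporter and check coverage when your neurons are specified, using Hoxb4 to mark the r6/r7 boundary. Cross off r5/r6 only if coverage is complete and the cluster stays unlabeled.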